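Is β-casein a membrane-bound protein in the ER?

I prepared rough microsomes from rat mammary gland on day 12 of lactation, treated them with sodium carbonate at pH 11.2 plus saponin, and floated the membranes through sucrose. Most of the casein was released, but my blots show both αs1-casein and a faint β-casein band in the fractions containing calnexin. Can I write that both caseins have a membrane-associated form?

Best answer: Not yet. Carbonate leaves some luminal protein in casein-filled organelles, even with saponin, DTT and 1 M KCl, and this residue can float. You need to disperse the contents as well as open the vesicles.

Working at 4°C with protease inhibitors, dilute 100 µg of microsomal protein five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. After 30 minutes, spin at 110,000 g for one hour and save the supernatant. Wash for 15 minutes in 10 mM HEPES pH 7.4 and spin again. Bring the pellet to 2 ml in buffered 60% sucrose, overlay with 2 ml of 40% and 0.5 ml of 10%, and spin at 35,000 g for 15 hours.

Expect calnexin and some αs1-casein in the top 3 ml, without detectable β-casein. The evidence for this improvement is qualitative, so blot everything beside an unpermeabilised control and confirm that essentially all the soluble marker protein disulfide isomerase reaches the supernatant.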